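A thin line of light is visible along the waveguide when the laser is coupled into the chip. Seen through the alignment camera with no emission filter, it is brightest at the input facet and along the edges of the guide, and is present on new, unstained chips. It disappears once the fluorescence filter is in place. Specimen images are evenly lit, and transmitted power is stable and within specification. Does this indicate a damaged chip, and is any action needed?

No, this does not indicate damage, and no action is needed. The line is laser light scattered out of the waveguide. Some light always scatters at the input facet, where coupling is imperfect, and along the edges, where the etched sidewalls are slightly rough. It appears on unstained chips and disappears behind the emission filter because it is at the excitation wavelength. Even specimen illumination and stable, in-specification transmission confirm that the chip is working properly.

The line is a useful alignment aid, since it shows that light is entering the intended guide. Keep viewing it through the camera at low power, and save a reference image with the settings noted. Inspection or cleaning would only be warranted if a new, intense spot appeared with dimming beyond it, or if transmitted power fell despite realignment.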